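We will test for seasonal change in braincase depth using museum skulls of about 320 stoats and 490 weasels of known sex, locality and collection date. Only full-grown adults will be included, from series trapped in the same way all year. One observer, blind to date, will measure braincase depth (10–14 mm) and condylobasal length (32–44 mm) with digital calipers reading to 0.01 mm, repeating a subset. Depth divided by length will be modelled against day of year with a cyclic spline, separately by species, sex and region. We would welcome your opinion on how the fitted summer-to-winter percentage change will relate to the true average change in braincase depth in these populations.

Your calipers will meet cleaned, dried bone, so I would first ask what preparation has done to it. Simmering, maceration, degreasing and bleaching can loosen sutures or damage thin bone, and drying shrinks it slightly. Uniform shrinkage cancels in a percentage change. To create a false 3% decline, winter vaults would have to shrink about 0.35 mm more than summer ones, whereas total drying shrinkage is roughly 1%, or 0.1 mm. That is unlikely in fused adult skulls. Caliper pressure should contribute only hundredths of a millimetre, and trap damage should not track season with constant methods, provided you omit cracked vaults.

Dividing by length would mislead if length also varied seasonally, but it should be nearly stable in full-grown animals. Plotting length against date will confirm this.

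Age turnover deserves a little more attention, because young mustelids can have deeper braincases and enter the catch seasonally. Your restriction to adults removes most of this effect, assuming maturity is judged from sutures, crests or bacula as well as size. Any remaining age effect is part of the population average, although it limits claims about shrinkage within individuals.

I would expect the fitted percentage to approximate the true average change in depth, with the right sign and no substantial bias from preparation or measurement. The spline may flatten the peak and trough slightly, especially where months are thinly sampled. With roughly 5% variation between individuals and 30 skulls per season in a subgroup, the standard error would be about 1.3 percentage points, so sampling is your main limitation.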